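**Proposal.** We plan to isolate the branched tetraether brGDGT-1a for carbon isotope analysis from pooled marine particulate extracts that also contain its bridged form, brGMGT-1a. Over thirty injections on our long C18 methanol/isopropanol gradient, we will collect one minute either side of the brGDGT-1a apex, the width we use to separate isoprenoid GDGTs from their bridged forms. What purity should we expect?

**Review.** The collection width owes its good record to a different series of compounds. Experience of that kind encourages us to give a new case the old one's numbers. Immunologists who judge by HIV antibodies, for example, can overestimate how readily macaques will reject another antibody delivered by gene therapy, possibly because the HIV ones are exceptionally mutated.

You risk overestimating separation. Bridged isoprenoids leave the column minutes early, safely outside your cut, but that gives no assurance for branched lipids. You could attribute a mixture's isotope value to one compound.

Expect brGMGT-1a in your fraction. For reasons not established, it emerges just behind brGDGT-1a, peaking twice, at about 0.4 and 0.7 minutes, and both maxima fall within your window. The resulting purity depends on its abundance. Before collecting, trace m/z 1022.010 and 1019.994 at 3 ppm, and identify the bridged peaks by their resistance to losing a whole alkyl chain in MS/MS. Then consider isolating by normal phase, where the gap is about 20 minutes. If you keep C18, first confirm that you can collect the whole brGDGT-1a peak without the bridged ones, since trimming its tail can bias the isotope value, and reanalyse the fraction for purity.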